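A cell biologist naturally assumes that an empty carrier does nothing. Yet lipid-protein disks used to deliver signals can increase mouse blood progenitor numbers without cargo, for unknown reasons. Against buffer alone, the cargo collects undeserved credit.

In fly neurons, gene-silencing RNA hairpins can activate the energy sensor AMPK even without a target, possibly by engaging the silencing machinery. Hairpin-free controls make this look gene-specific. Both comparisons confuse adding something with what it was designed to do.

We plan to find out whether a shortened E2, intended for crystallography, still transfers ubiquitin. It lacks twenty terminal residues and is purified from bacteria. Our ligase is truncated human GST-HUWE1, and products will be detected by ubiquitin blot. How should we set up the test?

We again want one function of an object that could have other effects, all lost together on omission.

| Addition | Claimed action | Inadequate baseline |
|---|---|---|
| Loaded disk | Cargo signaling | Buffer |
| Hairpin | Specific silencing | No hairpin |
| Shortened E2 | Ubiquitin transfer | No E2 |

A broken construct might therefore pass. Limited evidence shows that this ligase can make polyubiquitin with an unchargeable E2 variant, so a clean no-E2 lane cannot establish transfer.

Require two results. Without ligase, the E2 must form a ubiquitin thioester, about 8.5 kDa heavier and lost on reduction. With ligase, the smear must disappear when an equal amount of folded mutant, its catalytic cysteine changed to alanine, replaces it. If the smear persists, report transfer as unresolved.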